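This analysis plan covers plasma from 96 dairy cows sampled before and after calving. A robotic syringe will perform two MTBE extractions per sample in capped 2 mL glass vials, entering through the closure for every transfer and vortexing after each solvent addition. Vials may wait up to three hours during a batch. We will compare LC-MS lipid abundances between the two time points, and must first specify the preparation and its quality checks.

All extraction vials will be closed with plain PTFE discs that have no elastomer layer. Standard PTFE/silicone septa are unsuitable because their lining breaks under repeated needle entry, allowing swirling MTBE to extract polysiloxanes that can suppress lipid ions. We anticipate about a hundredfold less of this background with discs. A conical, side-port needle (point style 5) will be used to avoid the coring caused by blunt tips.

Since the discs do not reseal, vials will wait at about 4°C and be processed promptly. Labeled internal standards will be added before extraction, and pierced vials will not serve as storage.

The anticipated reduction has support from only one platform. We will therefore run blanks with both closures through the complete piercing and mixing program and compare the peak series at 74.019 Da intervals. We will also inspect for fragments and leaks, weigh pierced vials over three hours, and determine recovery, linearity, precision, and carryover.

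Once these checks are satisfactory, we will compare standard-normalized log abundances within cows, controlling the false discovery rate.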